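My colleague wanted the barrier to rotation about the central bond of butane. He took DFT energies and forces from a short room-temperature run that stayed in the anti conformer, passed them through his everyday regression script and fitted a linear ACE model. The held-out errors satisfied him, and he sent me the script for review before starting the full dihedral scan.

The script subtracts the average energy, which in ACE makes separated atoms as stable as butane. With no binding well built in, the model could predict a fall where the unsampled barrier belongs, even with every bond intact. He should compute ground-spin-state carbon and hydrogen atoms with identical DFT settings, hold the one-body terms there, and refit forces alongside total energies minus the summed atomic energies. Centering and the intercept must be off. Slightly worse held-out errors are acceptable. Since the evidence is limited, he should check several DFT points across the barrier.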